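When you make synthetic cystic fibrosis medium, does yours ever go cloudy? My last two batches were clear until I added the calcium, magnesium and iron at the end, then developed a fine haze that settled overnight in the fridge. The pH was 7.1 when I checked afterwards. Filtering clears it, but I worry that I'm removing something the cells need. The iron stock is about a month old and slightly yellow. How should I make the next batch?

That haze is a familiar problem with this medium, and is most likely ferric phosphate or hydroxide, possibly with some calcium phosphate. A yellow ferrous sulfate stock has oxidised, and pH 7.1 is above the recipe's 6.8, which makes calcium phosphate less soluble. Filtering could remove much of the iron, so I wouldn't use those batches for experiments.

For the next batch:

- Make the iron stock fresh that day. Ferrous sulfate heptahydrate at 1 mg/ml in water is 3.6 mM and should be practically colourless. Use pale blue-green crystals without a brown crust.
- Bring the base, including its 10 mM MOPS, to about 95% of final volume and adjust to pH 6.8 at room temperature before adding the metals. Adding NaOH afterwards creates alkaline pockets that start precipitation.
- Add the calcium chloride, magnesium chloride and iron separately, dropwise, with brisk stirring. Standard SCFM has about 1.75 mM, 0.61 mM and 3.6 µM respectively. Check your dilutions, because that little iron should barely make a visible precipitate, so an obvious sediment suggests calcium phosphate or too much iron.
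- Top up, confirm the pH and filter through 0.2 µm while it is still clear. Don't autoclave it, since heat drives calcium phosphate out of solution.

To find the culprit first, take 10 ml portions of metal-free base and add old iron alone, fresh iron alone, calcium and magnesium at pH 7.1, or calcium and magnesium at pH 6.8, all at the usual concentrations. Compare them with untreated base against a dark background after an hour and again the next morning. Haze only with old iron implicates the stock, while haze only at 7.1 implicates pH. If both calcium tubes cloud, remake the calcium and phosphate stocks, checking which hydrates you weighed.

If it still precipitates during storage, refrigerate the base without the three metals and add them from sterile stocks on the day. Incubate an uninoculated tube at 37°C alongside your cultures so that any late haze isn't mistaken for growth.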